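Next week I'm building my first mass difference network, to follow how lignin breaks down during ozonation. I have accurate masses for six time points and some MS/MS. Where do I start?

Start with one aligned, blank-filtered peak table covering all six time points, and a short list of expected reactions. Remove isotopologues and duplicate adducts, then assign formulas, ideally within 1 ppm. These become your nodes.

For edges, I'd use gains of one, two and three oxygens (15.9949, 31.9898 and 47.9847), covering hydroxylation and ring opening. Add demethylation (14.0157), dehydrogenation (2.0157), hydration (18.0106), and losses of CO (27.9949) and carbon dioxide (43.9898). Match exact formula differences where possible, since long lists and loose tolerances connect almost everything.

MetaNetter in Cytoscape is a convenient graphical route, while MetNet in R is better if you want a repeatable script. Build one combined network and colour the nodes by when their normalized intensity peaks. Look for starting compounds that fall, intermediates that rise and fall, and products that accumulate with higher O/C.

An edge is only a possible reaction, so use the time course to suggest direction and your MS/MS to check for shared or correspondingly shifted fragments. Cleavage of linkages between lignin units won't appear as a small difference, so search separately for monomers such as vanillin and syringaldehyde. GNPS molecular networking is a useful complement if your MS/MS coverage is broad.

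Before scaling up, try the few hundred strongest peaks from the first two time points, where you can still check the connections by hand.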